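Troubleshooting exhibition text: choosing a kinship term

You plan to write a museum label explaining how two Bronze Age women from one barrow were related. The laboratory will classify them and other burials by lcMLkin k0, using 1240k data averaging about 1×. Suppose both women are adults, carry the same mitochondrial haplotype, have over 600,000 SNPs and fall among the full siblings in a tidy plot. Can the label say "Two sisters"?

Hold the wording until mother and daughter has been considered. The k0 value estimates how much of the genome has no allele shared by descent, and in such data lcMLkin occasionally gives a parent and child a sibling-like value. Good SNP counts and correct clustering of other pairs do not prevent this. Adult ages and matching mitochondria suit both stories.

Ask the laboratory to take the following steps, which are the same whether or not genotype errors lie behind such misplacements.

1. Impute each burial with at least 500,000 SNPs on its own in GLIMPSE, and run ancIBD on every pair.

2. Keep shared segments longer than 12 cM, and plot their number against their summed length. A mother and daughter share virtually the full length of the autosomes, in approximately one segment per chromosome. Sisters share about three quarters, in more segments. This can expose a misplaced pair, although it need not outperform k0 in general.

3. If the result is borderline or conflicts with k0, plot the women's mismatch rate in 1 Mb windows. BREADR can do this without imputation. Compare it with well-supported parent-child and sibling pairs of similar coverage, smoothing if necessary. Sisters rise and fall as they share zero, one or two copies, while a mother and daughter remain fairly level.

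4. If both plots favour mother and daughter, pencil that into the tree first. Combine it with age, sex and uniparental markers, and see whether it predicts each woman's sharing with other relatives. The woman who died older was not necessarily the mother.

Then choose the label. Print "Two sisters" if the chromosome patterns and relatives support the original call, or "A mother and her daughter" if they consistently support the alternative. If the evidence stays divided, print "These women were close family, either sisters or mother and daughter."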